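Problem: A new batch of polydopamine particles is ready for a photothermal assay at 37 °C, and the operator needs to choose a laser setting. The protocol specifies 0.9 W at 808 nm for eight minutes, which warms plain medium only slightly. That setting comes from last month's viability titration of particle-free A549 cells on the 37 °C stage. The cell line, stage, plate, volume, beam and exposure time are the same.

Most people would simply keep 0.9 W, and here that is correct. Trouble arises when a power chosen at room temperature is carried over to 37 °C, where cells may tolerate only a third to a fifth as much despite little bulk warming. This setting was already established from cell survival at 37 °C under matching conditions, and a new particle batch cannot affect wells that contain none. Find the batch's nontoxic concentration, load and wash the cells, and run the usual untreated, laser-only, particle-only and combined wells at 0.9 W.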